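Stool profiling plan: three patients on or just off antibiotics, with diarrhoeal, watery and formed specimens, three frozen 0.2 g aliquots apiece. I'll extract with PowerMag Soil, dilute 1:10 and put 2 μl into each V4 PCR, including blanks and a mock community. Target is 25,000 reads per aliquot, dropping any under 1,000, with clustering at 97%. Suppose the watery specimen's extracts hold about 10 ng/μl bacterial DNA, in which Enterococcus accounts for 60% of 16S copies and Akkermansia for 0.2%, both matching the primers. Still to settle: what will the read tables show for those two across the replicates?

I start from what stool protocols take for granted: formed faeces packed with bacteria, giving enough template to tolerate dilution and swamp reagent contaminants. A watery specimen after antibiotics might lack that, since much of its 0.2 g is water. Here, though, the extract holds 10 ng/μl of bacterial DNA, so I can check directly.

Could the tenfold dilution lose Akkermansia? Two microlitres at 1 ng/μl gives 2 ng per PCR, roughly half a million genomes or two million 16S copies. At 0.2%, Akkermansia contributes about 4,000 copies, with sampling variation under 2%. Dropout would need about a thousand times less template. Reagent contamination should also be negligible at this input, and dilution helps by reducing stool inhibitors.

Next I wonder whether Enterococcus could crowd it out during amplification. Both match the primers and their V4 products are almost the same length, so they should amplify at similar rates and plateau together. Modest efficiency differences could shift the proportions, but Akkermansia would have to be suppressed well over tenfold to start disappearing at the target depth. Lysis efficiency and operon number are already accounted for, because the percentages describe 16S copies in the extract.

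I therefore expect both in all three replicates, close to their input proportions. At 25,000 reads, Enterococcus should give about 15,000, probably in one dominant OTU, and Akkermansia about 50, with counting noise alone spanning roughly 35 to 65. An aliquot barely passing the 1,000-read cutoff would average only two Akkermansia reads and show zero about one time in seven, so I would check depth before interpreting an absence. Near the planned depth, the replicates should agree well, and I would keep the dilution.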